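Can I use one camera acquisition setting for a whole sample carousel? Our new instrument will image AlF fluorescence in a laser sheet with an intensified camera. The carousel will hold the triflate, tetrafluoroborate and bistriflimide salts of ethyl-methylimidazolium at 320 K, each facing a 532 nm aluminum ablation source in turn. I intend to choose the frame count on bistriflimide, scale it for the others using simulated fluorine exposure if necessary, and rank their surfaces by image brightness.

Give each position its own frame count, based on what that liquid actually produces. A camera sees the same AlF as any other detector, and the amount depends strongly on the anion. At about 42 J/cm², triflate is 10–15 times dimmer than bistriflimide despite similar simulated exposure. Tetrafluoroborate is about as bright as bistriflimide with a third to a sixth of the exposure. Your scaling would give triflate too few frames and tetrafluoroborate more than it needs.

1. Set the fluence to about 42 J/cm². This makes triflate measurable, though still faint, and gives roughly three times the signal from the other two that 11 J/cm² would. You may sacrifice some surface sensitivity.

2. Run the carousel in the order bistriflimide, triflate, bistriflimide, tetrafluoroborate, and repeat. Hold gain, gate and delays fixed, and avoid saturating the camera.

3. Subtract background images and sum over the same region and delays. Divide each signal per frame by the neighboring bistriflimide value to get a ratio, r.

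4. Compare r with the simulated exposure ratio. Where they agree, the simulation is adequate for planning that pair. Otherwise use r, scaling the frame count by 1/r for photon noise or 1/r² for background and readout noise. Check purity if a mismatch is unexpected, but this triflate stays dim whoever supplies it.

5. Before interpreting brightness, add the octyl versions of bistriflimide and tetrafluoroborate. Measure each octyl-to-ethyl ratio at 11 and 42 J/cm², and compare it with the simulated ratios for outer-surface exposure and bulk fluorine density. Yields generally fall nearer the bulk value. Bistriflimide moves toward the surface value at lower fluence, while tetrafluoroborate does not. That movement hints at surface sensitivity but could be chance.

Program the carousel from the measured ratios, and hold back the surface ranking until an independent probe supports it.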